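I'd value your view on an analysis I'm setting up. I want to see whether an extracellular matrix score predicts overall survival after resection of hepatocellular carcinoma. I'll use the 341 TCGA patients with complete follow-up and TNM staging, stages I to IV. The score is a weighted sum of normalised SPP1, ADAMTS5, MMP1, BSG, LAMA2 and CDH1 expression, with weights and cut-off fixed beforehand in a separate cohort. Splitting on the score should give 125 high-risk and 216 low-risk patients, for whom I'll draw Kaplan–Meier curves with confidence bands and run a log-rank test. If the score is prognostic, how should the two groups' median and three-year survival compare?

It helps to start with what the tumour cells go through before you see their RNA. They lose their blood supply during resection, turn hypoxic and wait to be frozen, while stress transcripts rise and some messages decay. Over minutes to an hour or so, that could nudge genes such as SPP1 or MMP1. However, your score mostly reflects matrix remodelling, adhesion and cell composition established over months. Handling would have to move many patients across the cut-off to erase the signal, and in quality-checked frozen tissue it is more likely to add a little noise.

You might also wonder whether the high scorers are simply older, or have more advanced tumours or poorer liver function. Cells that are degrading matrix and invading vessels may well come from higher-stage tumours, so some overlap with stage is likely. Age and liver function would need a large imbalance to explain the whole gap, and nothing you describe suggests one. Even then, the score would still predict survival. Whether it adds information beyond those factors is a further question, which you can address with an adjusted Cox model. Because you fixed the weights and cut-off elsewhere, your comparison is a fair test, provided expression is normalised on a compatible scale.

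If the score is prognostic, your 125 high-risk patients should have a shorter median survival and lower three-year survival than the 216 low-risk patients, with their curve falling below the other. The size of the gap depends on the score's strength. As a rough illustration, a hazard ratio of 2 would turn 70% three-year survival in the low-risk group into about 50% in the high-risk group, with medians near six and three years. A gap that large should give a clearly significant log-rank test. Expect the bands to widen late in follow-up, and report the low-risk median as not reached if that curve stays above 50%.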